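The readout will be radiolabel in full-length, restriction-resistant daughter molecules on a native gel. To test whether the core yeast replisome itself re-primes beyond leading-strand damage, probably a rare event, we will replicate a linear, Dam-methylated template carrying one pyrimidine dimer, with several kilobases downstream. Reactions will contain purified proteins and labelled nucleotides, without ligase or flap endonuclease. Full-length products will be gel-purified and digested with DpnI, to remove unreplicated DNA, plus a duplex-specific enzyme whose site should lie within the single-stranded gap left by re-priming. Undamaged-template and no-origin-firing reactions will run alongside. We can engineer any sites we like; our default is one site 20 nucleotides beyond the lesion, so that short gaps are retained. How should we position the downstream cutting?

A site at +20 should stay single-stranded in nearly any useful gap, so it will retain re-primed molecules well. Because the event is probably rare, though, what matters more is which other labelled molecules survive.

Unreplicated templates labelled by repair-like synthesis should be removed by DpnI, and your no-firing reaction tests that. Synthesis straight through the dimer would make the site duplex and cuttable, so it should not mimic re-priming.

The lagging-strand daughter is more troublesome. It is abundant, labelled and full-length, and you are relying on it being cut. Without ligase or flap endonuclease, however, it retains a nick, flap, RNA primer or small gap at each Okazaki junction. If junctions occur every few hundred nucleotides and each impairs cutting over roughly ten, a few percent of these daughters could resist digestion at any single site. That could equal or exceed your signal, and more enzyme would not reliably help. The undamaged reaction would reveal this background, but you would still be seeking a small difference between two resistant bands.

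Additional sites address this, provided they are far enough apart that one junction cannot block them all. A lagging daughter then needs several coincident defects to escape, whereas one continuous leading-strand gap protects every site. The cost is losing gaps that end before the last site. Since the helicase should keep unwinding while re-priming is awaited, I expect many gaps to exceed 100 nucleotides, although a negative result would not exclude shorter ones.

There is also the daughter whose leading strand stalled and never restarted while the helicase ran to the end. It would resist every downstream site. Its kilobases of single-stranded DNA should alter its mobility, but may not separate it cleanly during gel purification. A far downstream site distinguishes it, because that region becomes duplex only if synthesis resumed.

I would therefore replace the single site with three, at about +20, +60 and +100, and cut them together with DpnI. Add a site for a different enzyme a few kilobases downstream, and cut there in a separate aliquot of that digest. Score as re-primed the damage-dependent molecules that resist the cluster but are cut at the distal site.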